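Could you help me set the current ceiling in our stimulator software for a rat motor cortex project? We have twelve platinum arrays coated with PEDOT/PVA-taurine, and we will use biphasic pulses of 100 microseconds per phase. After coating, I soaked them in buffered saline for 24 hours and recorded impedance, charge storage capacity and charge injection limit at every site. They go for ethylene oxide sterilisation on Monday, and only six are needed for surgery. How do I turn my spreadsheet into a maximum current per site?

You need another round of measurements first. Expect drying and ethylene oxide sterilisation to lower the charge injection limit (CIL), so a ceiling calculated from your spreadsheet could permit too much current. Charge storage capacity may initially look unchanged, and no general correction factor is established, so you must repeat the pulse test.

1. Keep your existing readings as the "before" values. Reserve three spare arrays as controls that will only be dried and rehydrated.
2. Dry, sterilise and aerate the others, then rehydrate them fully. Handle the surgical arrays aseptically throughout testing.
3. Repeat all three measurements on both groups with your original settings. For CIL, apply charge-balanced biphasic pulses at 100 microseconds per phase. Subtract the immediate access voltage from the voltage ending the cathodic phase, and raise the current until this polarisation reaches −0.6 V against Ag/AgCl. CIL is that current times phase width, divided by geometric area.
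4. Average the sites within each array and calculate its after-to-before ratio. Evidence for the drop is limited and does not separate drying from gas exposure, which your controls will help you do.
5. Base expected values and tolerances on the sterilised arrays. For each site, calculate limiting current = post-sterilisation CIL × geometric area ÷ phase width. Set your provisional ceiling below this.
6. Insert the sterilised spares into 0.6% agarose at 2–6 mm/s, measuring while inserted and after removal. Expect little further change from the sterilised baseline.
7. Inspect the coatings, because good readings do not exclude detachment. Agarose can also miss failures that occur in tissue. For surgery, prefer low-swelling coatings, insert them dry and avoid reinsertion.
8. Recheck polarisation after implantation at 100 microseconds before finalising the ceiling, since saline values do not establish safe limits in the brain.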